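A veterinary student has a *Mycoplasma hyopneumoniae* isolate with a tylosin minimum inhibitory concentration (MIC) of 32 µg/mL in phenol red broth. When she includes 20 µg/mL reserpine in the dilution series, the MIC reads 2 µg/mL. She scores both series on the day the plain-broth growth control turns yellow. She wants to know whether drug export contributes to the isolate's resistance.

**1. Does the sixteenfold drop answer her question?**

No. Although used in other mycoplasmas, 20 µg/mL reserpine inhibits this species by itself. Slow cultures make less acid, so wells can stay red even if no pump is involved. The size of that bias is unknown, so she cannot subtract it.

**2. How should she repeat the experiment?**

She should start at 5 µg/mL, checking tolerance because the evidence for this dose is narrow. She incubates about 10⁶ CFU/mL with 0, 5, 10 and 20 µg/mL reserpine, equal solvent and no tylosin. The highest dose causing no color delay is her choice, provided daily colony counts over four days also match the control. If even 5 causes a lag, she goes lower.

**3. Could so little reserpine still reveal efflux?**

Yes. Some macrolide MICs can fall several hundredfold at 5 µg/mL. She divides the MIC without reserpine by the MIC with it, and a repeatable ratio of at least four suggests efflux. An unchanged MIC cannot exclude it, since pumps may be incompletely blocked.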